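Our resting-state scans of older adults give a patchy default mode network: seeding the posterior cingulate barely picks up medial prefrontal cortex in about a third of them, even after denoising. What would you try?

I'd first check the medial prefrontal signal in the weak third, then their motion. Coupling between the front and back of the default mode network does decline with age, so some of this is probably real, but those two problems can look just the same.

Put the mean EPI and temporal SNR maps for five weak and five good participants over their anatomicals. A hole or warp above the sinuses points to dropout or distortion. Field maps or reversed phase-encoding scans will correct distortion, and fieldmap-less correction in fMRIPrep is the fallback. Lost signal can't be recovered, so use a more dorsal prefrontal region for everyone. On the same overlays, check that atrophy hasn't left your seed partly in CSF. If it has, use a study-specific template or individual grey matter masks.

Next, plot the connection's strength against mean framewise displacement and minutes retained, since motion can weaken long-range connections even after denoising. A reasonable starting pipeline uses 24 motion terms, five CompCor components each from eroded white matter and CSF masks, and censoring at 0.3 to 0.5 mm. Require at least five clean minutes, check that filtering and regression leave enough degrees of freedom, and compare results with and without global signal regression.

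If those look fine, suspect seed placement. Try a 6 mm radius sphere near MNI 0, -52, 26, and cross-check with an angular gyrus seed or group ICA with dual regression. If these recover the prefrontal node, your seed was the problem. View unthresholded maps too, because short scans often look patchy once thresholded.

For future sessions, collect 12 to 15 minutes with eyes open, watch for dozing, and use thinner slices or multi-echo EPI if available.

If the weakness survives all this while motor and visual networks look normal, keep those participants and treat it as likely biology. Model it continuously against age, adjusting for motion, local temporal SNR and grey matter volume.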